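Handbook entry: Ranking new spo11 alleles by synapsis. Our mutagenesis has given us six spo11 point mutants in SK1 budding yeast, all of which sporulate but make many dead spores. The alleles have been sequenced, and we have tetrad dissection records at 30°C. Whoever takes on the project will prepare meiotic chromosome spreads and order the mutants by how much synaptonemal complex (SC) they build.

Deleting NDT80 conveniently accumulates prophase nuclei, but prolonged arrest gives some severe mutants SC in nearly every nucleus while barely helping others, so rankings can change. Whether brief SK1 arrest does this is unestablished.

1. Use isogenic NDT80 diploids, so prophase ends naturally.
2. Hold 30°C, because many alleles are cold sensitive.
3. Sample hourly from 3 to 7 hours to locate each strain's prophase peak, and harvest then.
4. Score at least 100 Red1-positive nuclei, because Red1 matches stages without arrest.
5. Report the fraction with two or more Zip1 lines, since one could be a polycomplex.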